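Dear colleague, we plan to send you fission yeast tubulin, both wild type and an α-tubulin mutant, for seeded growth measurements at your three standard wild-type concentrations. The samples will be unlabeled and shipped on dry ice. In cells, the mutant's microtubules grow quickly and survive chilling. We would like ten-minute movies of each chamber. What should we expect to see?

Our standard settings suit the reference, whereas your sample shows signs of assembling more easily. When subunits come together too readily, they do so throughout the solution, competing with the growth one hopes to watch. You may therefore see faster elongation, but you could also see stray polymer or empty seeds, and wrongly infer that the mutant grows poorly. Its behavior in cells can't tell us which.

Please send enough for a pure-mutant dilution series down to roughly a fifth of our lowest standard concentration. If it grows measurably only below the wild-type range, we will compare slopes of rate against concentration. If it grows nowhere, we will try a 1:1 blend beside pure wild type at equal totals, although the precedent is just one mutant. We would pick totals whose wild-type half is too dilute to grow, and run that half alone to confirm it.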